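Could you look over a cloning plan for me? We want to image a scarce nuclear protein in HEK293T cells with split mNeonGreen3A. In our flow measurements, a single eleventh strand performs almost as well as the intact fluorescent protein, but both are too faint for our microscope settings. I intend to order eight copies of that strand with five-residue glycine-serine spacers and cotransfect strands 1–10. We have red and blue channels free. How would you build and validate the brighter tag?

An array gains brightness only from strands that remain available to the large fragment, and a good single tag does not guarantee that. Expect four native mNeonGreen3A copies to be barely brighter than one, even with spacers and excess partner. They probably stick together, so redesign the repeat before ordering eight.

1. Model the array alone to find hydrophobic contacts, then inspect the assembled barrel for dispensable residues. The final aspartate and two methionines contribute little to the fold, while the methionines join the predicted cluster.

2. Remove those three residues from every repeat, leaving positions 1–13. Make versions ending in one or two added aspartates, which may make neighbors repel. Try each with and without the more polar tyrosine in place of phenylalanine 12. Keep your spacers.

3. Fuse the arrays to histone H2B or a trimmed SUMO domain, since unfused arrays are dim. If synthesis fails, double shorter units by successive BglII/BamHI ligations. The junction encodes glycine and serine within the spacer.

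4. Screen the candidates as arrays beside a native array of equal length. This is essential, because single tags can hide the problem. Express a red reference from the tag's transcript and a blue marker with the large fragment. Use a fourfold excess of large-fragment plasmid and constant total DNA.

5. In blue-positive cells, calculate B as the median green-to-red ratio. With matching single tags, calculate the gain as B(n)/B(1). Also compare B with intact mNeonGreen3A, since weakening the single tag makes the gain look better.

6. Verify that the emission spectrum is unchanged, and search highly expressing cells for aggregates. Even an optimized strand can fail at eight copies.

A good redesign can be severalfold brighter than the native eight-copy array. However, self-association rests on a moderately confident structure prediction, and some edits may not help. Let the array measurements decide which version goes onto your protein.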